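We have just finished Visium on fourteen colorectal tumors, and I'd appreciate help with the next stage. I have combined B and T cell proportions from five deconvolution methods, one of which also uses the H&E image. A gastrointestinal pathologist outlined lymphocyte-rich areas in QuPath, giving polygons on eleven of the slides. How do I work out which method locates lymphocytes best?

Most people would start by labeling spots inside the polygons positive, labeling the remainder negative, and computing AUROC. However, pathologists can pass over whole dense infiltrates, and the method that detects those may then finish behind one that misses them. Check the negatives before you rank anything.

1. Regard every spot outside a polygon as unverified, including all spots on the three slides without polygons.
2. Run a lymphocyte classifier on the H&E, and average its output within each spot by pixel overlap. View this next to the expression-only estimates. Unmarked areas high in both are suspect.
3. For each slide and method, nominate unmarked spots above the third quartile plus 1.5 times the interquartile range. Merge the nominations from all five methods.
4. Add an equal number of randomly chosen other spots, along with spots from inside polygons.
5. Give shuffled, spot-sized crops to a second pathologist, withholding groups and predictions, and ask for low, middle, or high infiltration. This blinded reading matters most. Decide now which grade will count as positive.
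6. Code the grades 1 to 3, and use a one-sided rank-sum test to ask whether nominees exceed random spots. If they do, and they resemble the polygon spots, infiltrates were probably omitted. A nonsignificant difference from the polygon spots does not prove equivalence. Nominees resembling random spots suggest real false positives, perhaps from transcripts diffusing out of nearby infiltrates.
7. Score the methods with the original labels, with individually reviewed spots corrected, and with disputed spots excluded. Name a winner only if the ranking holds. Lacking a reviewer, flag suspect slides and report the exclusion analysis without relabeling.

Evidence on how often omissions occur is thin, so let your own review guide you. It will overlook infiltrates that all five methods miss. Your image-based method may also share mistakes with the reviewer, so confirm with independent CD3 and CD20 staining if possible.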